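When detection enzymes find no sulfated mannan in concentrated diatom medium, it is tempting to decide that the algae make none. The sugar polymer may be there all the same. Concentration also retains other polymers, which possibly inhibit the enzymes until chromatography removes them.

Mass spectrometry of plasma holds a similar surprise. Some polar amino acids, measured in their sodium-bound form, give stronger signals after most sodium is removed, probably because the excess suppresses ionisation. In each case, a preparation can hold plenty of target and still measure badly.

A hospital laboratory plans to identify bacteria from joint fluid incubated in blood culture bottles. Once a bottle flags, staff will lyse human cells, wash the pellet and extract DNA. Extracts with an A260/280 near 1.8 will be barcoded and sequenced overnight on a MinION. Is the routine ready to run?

The plan prepares a complex fluid for a sensitive instrument, and fellow travellers from such preparations can lower the response. Nanopores take the place of the enzymes or ion source, although here the enrichment step itself may introduce the trouble. A failing run could pass for a sample with few bacteria.

That can happen with cultured blood. Depleted extracts can kill pores despite a normal A260/280, probably through carryover, and the DNA is already so largely microbial that depletion offers only about 1.6-fold more data. Joint fluid may differ, so pilot it first. Extract untreated broth with an inhibitor-removal kit, bead-clean whenever A260/230 falls below 2.2, and remove human reads computationally, noting their share. Consider depletion only if that share limits coverage, and then compare bacterial bases per hour from split samples on separate flow cells.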